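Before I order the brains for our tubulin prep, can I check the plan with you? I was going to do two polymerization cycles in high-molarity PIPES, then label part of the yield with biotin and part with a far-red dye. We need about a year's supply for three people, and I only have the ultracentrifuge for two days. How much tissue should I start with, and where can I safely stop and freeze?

Your plan works. I'd start with about 1 kg of cleaned brain (roughly a dozen pig brains), rotor capacity permitting. Expect a few hundred milligrams of tubulin, ample for a year of microscopy. Get the brains freshly slaughtered and on ice, never frozen.

1. On day one, run both cycles, resuspend in cold BRB80, clarify and snap-freeze at 10 to 20 mg/mL. This is your best stopping point, though you can snap-freeze drained microtubule pellets if you run late.
2. On day two, label 50 mg each with biotin and dye in parallel. Label polymerized tubulin to protect its assembly surfaces, then cycle again, expecting 10 to 30% recovery.
3. Store single-use aliquots at −80°C or in liquid nitrogen.

Borrow a second rotor so that one stays warm and one cold.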